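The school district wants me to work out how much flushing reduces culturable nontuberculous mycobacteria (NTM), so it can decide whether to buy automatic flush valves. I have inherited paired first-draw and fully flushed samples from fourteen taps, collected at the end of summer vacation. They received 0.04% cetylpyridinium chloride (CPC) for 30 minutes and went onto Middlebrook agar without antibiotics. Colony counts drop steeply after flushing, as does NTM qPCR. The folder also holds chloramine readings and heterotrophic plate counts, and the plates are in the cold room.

My first impulse is to divide the before count by the after count. That ratio describes NTM only if they make up the same share of colonies on both plates, and I have reason to doubt it. CPC thins out competitors without eliminating them. After a summer of stagnation, survivors could supply over nine colonies in ten, while flushed water may give a much larger NTM share. I would be crediting the valves for removing the wrong organisms. The falling qPCR signal does not settle this, since flushing can wash out both groups.

I will work in this order.

1. I will read the heterotrophic counts alongside the residuals. Thousands of CFU/mL make a sample suspect, and under a couple of hundred is reassuring, although these are only rough guides.
2. I will randomly subculture at least 10% of the colonies from both members of every pair. Where NTM are scarce I will take more, since none in n picks still permits a share near 3/n.
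3. I will identify bead-beaten extracts by MALDI-TOF, using a mycobacterial library and positive control. NTM, other organisms, unidentified isolates and failed subcultures get separate columns. Unknowns go to acid-fast staining or sequencing.
4. I will calculate adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed). Each bottle must have its own fraction. A shared fraction would cancel out of the ratio and leave the error untouched.
5. I will compute log reduction = log10(adjusted first draw ÷ adjusted flushed) for each tap, withholding a point estimate if either value is zero.
6. I will resample suspect taps at several plating volumes, with antibiotic-containing medium in parallel and a check on its recovery.

The district will get both counts, the numbers analyzed and the qPCR results. Where adjusted counts are low but qPCR is high, I will mark the culture and its reduction as compromised. Overgrowth hides NTM, CPC kills some, and qPCR includes dead cells, so those taps cannot show that flushing is useless either.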